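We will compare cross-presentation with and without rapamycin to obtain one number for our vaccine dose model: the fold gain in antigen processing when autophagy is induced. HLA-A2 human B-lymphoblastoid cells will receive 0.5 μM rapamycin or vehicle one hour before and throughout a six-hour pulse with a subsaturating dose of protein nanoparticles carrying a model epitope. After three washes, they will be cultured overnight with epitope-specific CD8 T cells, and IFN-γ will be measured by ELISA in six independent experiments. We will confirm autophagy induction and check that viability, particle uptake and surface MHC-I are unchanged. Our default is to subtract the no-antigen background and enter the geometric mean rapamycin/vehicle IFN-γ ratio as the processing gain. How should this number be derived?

The model needs a fold change in epitope generated, and I am measuring a fold change in cytokine. The uptake, viability and MHC-I checks cover several other reasons for presentation to change, and a geometric mean suits ratios. But is IFN-γ proportional to peptide–MHC?

A subsaturating dose only keeps me off the plateau. T cells have activation thresholds and a sigmoidal response. If the local log-log slope is 2, doubling the epitope quadruples IFN-γ, whereas a slope of 0.5 gives 1.4-fold. Neither background subtraction nor six repeats removes that distortion, so I need a calibration. Titrating the minimal peptide, which bypasses processing, would provide one.

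Would a single curve serve both arms? Rapamycin could alter costimulation or adhesion with MHC-I unchanged. It is also lipophilic and retained in cells, so it may survive three washes and reach the T cells overnight. Even a thousandth of 0.5 μM is 0.5 nM, which can be active. Each arm therefore needs its own curve, on cells with identical drug exposure and washes, so that these effects appear in the standards too.

I will drop the raw ratio and include, in every experiment, a peptide titration on both rapamycin-treated and vehicle-treated cells, using the same T cells as for the nanoparticle wells. I will fit each curve with its no-antigen baseline and convert each nanoparticle response to a peptide-equivalent concentration, using only responses on the rising part of the matching curve. The number to enter is the geometric mean of the six rapamycin/vehicle ratios of peptide equivalents, with a confidence interval calculated on the log scale. I will label it the rapamycin-associated gain in presented epitope, since mTOR inhibition changes more than autophagy.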